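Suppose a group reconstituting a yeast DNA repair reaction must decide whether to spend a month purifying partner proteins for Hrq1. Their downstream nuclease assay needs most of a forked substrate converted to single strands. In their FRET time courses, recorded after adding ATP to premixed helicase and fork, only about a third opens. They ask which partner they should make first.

An unwinding plateau can reflect what the helicase met first. Hrq1, even as a pure monomer, can open about twice as much DNA after preincubation with ATP, so a partner may be unnecessary. Incubate enzyme with 2 mM ATP and 10 mM magnesium for five minutes at 37 °C, then add fork. Run the original order alongside, matching incubation time and final concentrations, and compare plateaus. Verify that ATPase-dead protein gains nothing. Consider partners only if the better yield remains inadequate. Evidence is limited to Hrq1, so test other helicases individually.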